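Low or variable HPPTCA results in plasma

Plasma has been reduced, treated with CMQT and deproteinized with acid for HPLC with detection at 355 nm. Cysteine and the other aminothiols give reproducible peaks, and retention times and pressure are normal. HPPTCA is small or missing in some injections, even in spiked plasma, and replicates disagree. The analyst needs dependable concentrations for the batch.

Leave every sample and calibrator at room temperature for five hours after adding the acid, then centrifuge and inject. During that interval, do not chill, neutralize or remove excess CMQT.

Free thiols are labelled within minutes at pH 7.4, but the sulfur of HPPTCA is enclosed in a ring. Acid probably opens it, allowing the remaining reagent to react slowly. The derivative accumulates for about five hours and then persists for at least 48 hours. Cysteine hardly changes meanwhile, so a good cysteine peak cannot show that the preparation is ready.

Hurrying to protect the unstable parent compound makes matters worse. Samples injected early read low against fully reacted calibrators, while calibrators injected early inflate later results. Rerun both once they have finished reacting.

To confirm the diagnosis, inject a fresh preparation hourly and once more the following day, looking for a rise that levels off. The timing rests on one laboratory's work, so use your own plateau to schedule injections. Recheck it whenever temperature, acidity or reagent excess changes.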